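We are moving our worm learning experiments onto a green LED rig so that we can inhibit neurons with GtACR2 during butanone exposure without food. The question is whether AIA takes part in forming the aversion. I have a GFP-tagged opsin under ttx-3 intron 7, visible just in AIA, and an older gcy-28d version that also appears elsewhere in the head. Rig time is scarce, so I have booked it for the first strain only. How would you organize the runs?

Give the first session to the older strain. Switching to light does not remove the risk that other neurons compensate for AIA, so your specific strain could learn perfectly well and tell you little.

Record which cells express the opsin. Then cross odor or mock training with light or darkness, using retinal-fed worms and controls raised without retinal. Test chemotaxis with the LEDs off. You want an odor-by-light interaction, with learning preserved in darkness and attraction preserved after light alone.

Once you have a defect, spend most of your effort on making AIA insensitive to light in that same strain. Express sense and antisense GtACR2 RNA from the long ins-1 promoter, injecting both plasmids at the same concentration. Verify that fluorescence vanishes from AIA and persists elsewhere, since knockdown can spread and may reach ASI. If these animals learn under illumination, AIA is implicated.

Run the specific strain last. Normal learning there, together with the rescue, suggests redundancy, though weaker inhibition could also explain it. The precedent comes from histamine silencing, so let these comparisons show whether your opsin behaves similarly.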